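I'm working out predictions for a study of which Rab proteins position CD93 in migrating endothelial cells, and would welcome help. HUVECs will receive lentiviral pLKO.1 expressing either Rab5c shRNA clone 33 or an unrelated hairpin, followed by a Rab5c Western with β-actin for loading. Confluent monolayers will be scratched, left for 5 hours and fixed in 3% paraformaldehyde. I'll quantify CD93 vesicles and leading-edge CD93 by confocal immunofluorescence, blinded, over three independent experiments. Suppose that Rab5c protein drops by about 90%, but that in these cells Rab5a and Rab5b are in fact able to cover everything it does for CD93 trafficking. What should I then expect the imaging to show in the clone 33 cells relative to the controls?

The important detail is that Rab5c is one of three closely related isoforms that share many effectors in early endosome formation and fusion. Your Western tells you that Rab5c has been depleted, but the imaging depends on how much Rab5 activity remains available to CD93. Under your assumption, Rab5a and Rab5b supply all that is needed, so uptake, sorting and return to the front of the cell would continue.

Could clone 33 also silence those two? That would require enough sequence matching in their transcripts, and similarity between proteins does not imply this, since the nucleotide sequences diverge more. Nothing here suggests cross-silencing, and your premise is that both remain able to do the job. Transduction, scratching and fixation are shared with the control cells, so they should not create a difference either.

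You should therefore expect the clone 33 cells to look essentially like the controls at 5 hours. CD93 vesicles should be similar in number, size and distribution, and leading-edge enrichment should be preserved, with knockdown-to-control ratios scattered around one across the three experiments. The 90% drop on the blot would not translate into even a partial CD93 defect if compensation is complete.

That result would mean that normal Rab5c levels are unnecessary for positioning CD93 under these conditions. It would leave open whether Rab5c ordinarily shares the work, which combined depletion of the isoforms could address.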